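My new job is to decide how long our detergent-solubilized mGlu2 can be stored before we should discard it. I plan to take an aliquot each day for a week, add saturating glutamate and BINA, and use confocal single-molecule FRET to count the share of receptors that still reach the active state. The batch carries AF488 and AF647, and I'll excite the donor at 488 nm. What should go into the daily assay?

My storage limit will only be as good as my burst counts. I'd normally reach for 10 µM BINA, but adding it raises background at 488 nm, making single receptors harder to pick out. That's a bench observation without numbers attached, and I'll act on it. At 1 µM, bursts are distinct and glutamate-saturated receptors still reorient fully, so I keep my activity test. The 10 µM dose is for Cy3B or AF546 at 535 nm. Every aliquot, starting on day zero, gets 10 mM glutamate and 1 µM BINA.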